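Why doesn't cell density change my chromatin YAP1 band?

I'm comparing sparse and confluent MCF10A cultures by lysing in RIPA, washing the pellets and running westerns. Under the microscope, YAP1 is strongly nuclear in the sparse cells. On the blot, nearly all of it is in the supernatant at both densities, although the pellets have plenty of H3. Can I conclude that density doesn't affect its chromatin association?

Not yet, because RIPA can strip YAP1 while leaving histones behind. Plain fractionation, backed by imaging, is fine for nuclear-versus-cytoplasmic questions, but your mismatch calls for crosslinking before lysis. Give rinsed cells 1 mM DSP in PBS for 30 minutes, then quench with Tris. The linked YAP1 should stay on chromatin even through 6 M guanidine lysis, which removes actin and most other background. Wash the pellet well and heat with DTT to break the links. Washout differs among labs for unclear reasons, so run an uncrosslinked dish alongside and compare both with your staining.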